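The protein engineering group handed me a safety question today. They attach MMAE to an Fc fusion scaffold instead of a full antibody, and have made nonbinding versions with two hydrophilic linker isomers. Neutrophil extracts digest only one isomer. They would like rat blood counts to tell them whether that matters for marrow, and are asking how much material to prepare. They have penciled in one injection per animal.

I should request at least four times their estimate. With antibody carriers, the immediate fall in counts seems tied to how hydrophobic the conjugate is, while the cost of a digestible linker surfaces over weeks. A lone injection could therefore reassure us wrongly.

My plan is three groups of six rats, receiving vehicle or one isomer intravenously on days 1, 8, 15 and 22. Neutrophils and reticulocytes measured before the day 8 injection provide the early reference. The deciding samples come before the last injection and on day 29, when I will also have both marrow lineages, myeloid and erythroid, graded in sternum and femur. I will resist escalating just because week one is quiet.

The pair must agree in loading, hydrophobicity and carrier exposure, or I cannot ascribe a late gap to cleavage. The antibody dose, 10 mg/kg with about four drugs each, needs adjusting for our scaffold's mass and loading. Even for antibodies this timing is provisional, and our protein may clear faster, so I will check clearance and tolerability first.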